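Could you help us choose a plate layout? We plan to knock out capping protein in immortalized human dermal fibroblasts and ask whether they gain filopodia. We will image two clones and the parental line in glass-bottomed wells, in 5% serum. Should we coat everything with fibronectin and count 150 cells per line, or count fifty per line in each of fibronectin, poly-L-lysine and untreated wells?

Your first layout gives every cell the same mechanical surroundings while asking a question about shape. Shape reflects a balance of forces, so a stronger outward push can go unseen if the chosen surroundings also increase the resistance.

For you, the push would come from uncapped actin filaments, and the resistance probably from a membrane stretched by strong spreading. You could collect a large, tidy dataset and mistakenly report that human fibroblasts don't respond.

I would take the second layout. In mouse fibroblasts, fibronectin can hide the filopodia caused by capping protein knockout: the cells become packed with stress fibers and adhesions, although on bare glass or poly-L-lysine they sprout many filopodia. For your human line this is only a suspicion, and comparing surfaces is how to settle it.

Coat with fibronectin at 20 µg/mL for an hour, and try poly-L-lysine at 0.01% for half an hour, rinsing with water. Put all three lines on every surface at low density, keeping your 5% serum throughout. The knockouts may be loosely attached, so add warm fixative gently. Take stacks to catch raised filopodia, and short movies so that you don't count strands left by retreating edges. Include a vinculin stain as well. If the fibronectin wells show big adhesions and few filopodia, withhold a negative verdict until you have compared knockout with parental cells in the other wells.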